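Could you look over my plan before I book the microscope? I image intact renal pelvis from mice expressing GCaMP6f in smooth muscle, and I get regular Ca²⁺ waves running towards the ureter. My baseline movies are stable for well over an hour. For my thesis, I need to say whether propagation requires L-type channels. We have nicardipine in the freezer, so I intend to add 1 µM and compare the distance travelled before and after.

These waves arise as depolarisation spreads through the wall and opens Ca²⁺ channels, which here may include Cav1.2, Cav1.3 and T-type channels. Dihydropyridines block these unequally, so your choice of drug could decide your answer. At 1 µM, nicardipine can spare frequency and propagation while isradipine abolishes detectable waves. Survival may reflect the less sensitive Cav1.3, and abolition may involve isradipine's T-type block.

1. Most importantly, divide preparations among nicardipine, isradipine, the selective T-type blocker TTA-A2, and time-matched vehicle. Start with three mice per group and size further work from their variance.
2. Record baseline, then apply tenfold steps from 1 nM to 10 µM. Wait ten minutes and record for five at each step.
3. Measure frequency and amplitude separately in proximal and distal regions. Expect about half of untreated waves to stop before the distal pelvis.
4. Build a space-time map along the pelvis. Calculate propagation as 100 × each wave's distance / the longest distance in that recording. Include waves that stop early, and compare animal averages.
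5. Track the wall, because contractions can outlast visible fluorescence.

If both dihydropyridines suppress waves below 1 µM, you have support for L-type dependence. If only isradipine does, write "isradipine-sensitive waves" and offer Cav1.3 block, T-type block, or both as explanations. Suppression by TTA-A2 supports a T-type contribution without identifying isradipine's target.

If waves persist, do not call them L-type independent. Losing the response to 60 mM KCl confirms that your drug is active, but depolarisation strengthens its block, so spontaneous activity may still escape.

The evidence for this discrepancy is limited, and neither explanation has been tested directly. Naming a subtype would take cell-specific deletion or dihydropyridine-insensitive mutants, and your indicator cannot reveal which cell type the drugs act on.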